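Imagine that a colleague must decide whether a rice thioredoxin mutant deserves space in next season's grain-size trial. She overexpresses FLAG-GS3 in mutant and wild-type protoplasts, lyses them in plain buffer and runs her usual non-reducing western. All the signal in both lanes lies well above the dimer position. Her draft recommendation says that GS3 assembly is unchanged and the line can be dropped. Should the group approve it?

Reading matching non-reduced lanes as matching assembly is routine, but these lanes are both at the top of the scale. Overexpressed FLAG-GS3 can run wholly as oligomer in rice protoplasts even when partial reduction would reveal a genotype difference. Her blot therefore leaves this mutant's effect open.

She should make independent, reductant-free lysates with comparable FLAG-GS3 expression and bring them to one protein concentration. Each then gets β-mercaptoethanol at a final 4%, for the same time at the same temperature. Exact incubation conditions haven't been worked out, so she should first confirm that hers leave both monomer and oligomer. Complete conversion to monomer calls for a lower dose across all samples, and no conversion calls for a higher one.

She should load equal amounts on a 10% gel, away from any non-reduced lanes, and blot it with the wells attached. The quantity to compare is oligomer/(monomer + dimer + oligomer), described as what withstands treatment rather than what exists in living cells.

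The group should keep the line for now and allocate the field space once that comparison is in.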